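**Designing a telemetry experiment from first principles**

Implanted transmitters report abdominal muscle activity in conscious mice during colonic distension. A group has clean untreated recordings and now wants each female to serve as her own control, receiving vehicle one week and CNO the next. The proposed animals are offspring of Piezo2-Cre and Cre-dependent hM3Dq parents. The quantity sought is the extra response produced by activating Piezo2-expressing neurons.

First confine hM3Dq to colonic afferents by injecting retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colon wall of mice carrying only Piezo2-Cre, two months before testing. The reason is that CNO-minus-vehicle differences reflect every receptor-bearing cell the drug reaches. In double-transgenic females, that activation causes dyspnea or death, and reduced or intrathecal dosing has offered no workable window. After restriction, give 2 mg/kg intraperitoneally and monitor breathing. The female difference may be zero, so run males to show that activation works. Support is limited and comes from pressure measurements, so pilot the telemetry.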